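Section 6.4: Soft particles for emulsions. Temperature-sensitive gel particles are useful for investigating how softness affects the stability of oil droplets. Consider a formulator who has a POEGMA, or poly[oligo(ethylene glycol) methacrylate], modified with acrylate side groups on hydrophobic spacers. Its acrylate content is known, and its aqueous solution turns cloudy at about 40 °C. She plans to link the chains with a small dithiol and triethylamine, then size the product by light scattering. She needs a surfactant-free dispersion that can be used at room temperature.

Dissolve polymer, dithiol and catalytic amine together in tetrahydrofuran, and promptly add the solution dropwise to three volumes of well-stirred deionized water at 70 °C. Begin with 0.5 mg/mL polymer and equimolar thiol and acrylate groups. Maintain the temperature for two hours in a vented flask under a fume hood.

Precipitating the ingredients together is thought to enclose the reagents within the particles. An entirely aqueous preparation can look just as small while hot, yet dissolve at room temperature. Because experience covers only one copolymer, confirm by light scattering that cooling produces reversible swelling.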